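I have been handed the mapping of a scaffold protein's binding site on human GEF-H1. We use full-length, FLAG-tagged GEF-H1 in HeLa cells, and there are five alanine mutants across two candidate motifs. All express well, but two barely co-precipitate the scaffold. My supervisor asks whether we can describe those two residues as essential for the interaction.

I cannot say that yet. Either substitution might increase phosphorylation at distant S886, which holds GEF-H1 inactive on microtubules, and lose the scaffold that way.

I will add S886A to wild type and all five mutants, then run the twelve constructs together, normalising scaffold and phospho-S886 to precipitated FLAG. Each mutant must be read against its own background, as S886A alone may bind better. If phosphorylation climbs and S886A brings binding back, the residue is not essential. Only a loss that survives S886A supports a contact, and then I still need to check folding.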